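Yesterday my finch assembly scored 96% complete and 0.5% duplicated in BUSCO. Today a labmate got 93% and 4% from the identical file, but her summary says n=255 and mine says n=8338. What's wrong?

Nothing is wrong with the assembly. You ran BUSCO against different lineage datasets, and n is the number of genes searched for. Your 8,338 is the bird set, aves_odb10, while her 255 is the general eukaryote set, eukaryota_odb10. Yours is the appropriate one for a finch, and 96% complete with 0.5% duplicated is a good result.

The percentages aren't comparable because the sets use different genes and scoring thresholds. In hers, each gene is worth about 0.4 percentage points, so 4% duplicated is only about ten genes. Some ancient genes that are single copy in most eukaryotes also have real extra copies in vertebrates, so that figure is no reason to purge anything.

To get matching numbers:

1. Confirm the dataset named near the top of each short summary. She probably either reused a command specifying eukaryotes or used automatic lineage selection, which writes both a generic and a specific summary. If it was automatic, the more specific result may already be in her output folder.

2. If it isn't there, have her rerun with "-m genome -l aves_odb10" and a new output name. It will take considerably longer than the eukaryote run.

3. If you still differ, compare BUSCO versions and gene predictors. Miniprot, MetaEuk and Augustus can give different scores on the same file, so use the same installation and command.

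For the paper, report your full result, including the fragmented and missing percentages, along with the BUSCO version, dataset and predictor. The passeriformes_odb10 set is also suitable if the genomes you want to compare against were scored with it, but rerunning those genomes with your own settings is fairer than quoting their published scores.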